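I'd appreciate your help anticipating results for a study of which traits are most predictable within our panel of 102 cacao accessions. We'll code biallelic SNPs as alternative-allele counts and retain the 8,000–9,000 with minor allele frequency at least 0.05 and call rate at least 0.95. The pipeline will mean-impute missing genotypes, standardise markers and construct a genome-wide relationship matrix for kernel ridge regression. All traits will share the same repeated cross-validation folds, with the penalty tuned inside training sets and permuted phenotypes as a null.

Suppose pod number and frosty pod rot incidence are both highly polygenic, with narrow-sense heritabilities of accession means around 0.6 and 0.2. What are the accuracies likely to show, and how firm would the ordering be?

Let's start with how much information we have. Fivefold validation leaves about 80 accessions for training. We can approximate accuracy for breeding values as the square root of Nh²/(Nh² + Me), where Me is the effective number of independent genome segments. If we assume roughly 50–200 for a panel containing relatives, we get 0.45–0.7 for pod number and 0.25–0.5 for frosty pod rot. We actually validate against noisy phenotypes, so we multiply by the square root of heritability, giving about 0.35–0.55 and 0.1–0.2.

Could population structure upset that? Cacao has strong ancestry groups, and a relationship matrix predicts differences between them readily. If rot resistance follows ancestry while pod number varies mostly within groups, the gap narrows. But additive prediction of rot has an expected ceiling near 0.45, against 0.77 for pod number, so we would need a very lopsided arrangement to reverse them. Nothing given suggests one, and because we are asking about prediction within this panel, ancestry is legitimate information.

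Next we size the noise. With 102 accessions, each correlation has a standard error of roughly 0.1, and their difference roughly 0.13–0.14. Our expected gap of about 0.25 is just under two standard errors. Shared, repeated folds reduce the luck of the split, but they reuse the same trees, so winning nearly every repeat would overstate our certainty.

We should therefore expect pod number to come first, with a predictive correlation around 0.4 that clears the permutation null, and frosty pod rot around 0.15, often overlapping it. The pipeline suits the question. We would expect that ordering in roughly nine out of ten comparable panels, although an interval for the difference, based on resampling accessions, may still include zero. We should report these raw correlations as the main result, since dividing by the square root of heritability narrows the gap and more than doubles the noise for rot.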